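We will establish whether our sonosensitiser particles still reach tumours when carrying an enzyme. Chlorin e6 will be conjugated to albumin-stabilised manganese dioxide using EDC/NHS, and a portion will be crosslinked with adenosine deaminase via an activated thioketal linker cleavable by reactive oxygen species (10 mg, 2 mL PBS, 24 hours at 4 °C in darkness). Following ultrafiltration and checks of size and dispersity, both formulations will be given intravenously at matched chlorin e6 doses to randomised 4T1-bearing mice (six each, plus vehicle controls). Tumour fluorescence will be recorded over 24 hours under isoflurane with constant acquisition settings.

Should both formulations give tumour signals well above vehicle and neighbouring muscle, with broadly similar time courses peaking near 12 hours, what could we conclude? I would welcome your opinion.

Fluorescence tracking works most simply with an inert carrier and a firmly attached dye of constant brightness. These particles meet those conditions only partly. Manganese dioxide can quench chlorin e6, and it dissolves under acidic, reducing or peroxide-rich conditions, so tumour brightness can reflect unquenching as well as arrival. This could shift the apparent peak and inflate the contrast with muscle. However, dye must still be in the tumour to shine there, and both formulations share the same core and dye chemistry. To conceal a failure of delivery, the enzyme would have to brighten the remaining dye severalfold while preserving the time course. That is unlikely, although smaller brightness differences could easily spoil a precise comparison.

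The method also assumes that the dye travels with its carrier. Adsorbed chlorin e6 could transfer to plasma proteins and give some tumour signal independently. Here, amide coupling followed by ultrafiltration should leave that a minor fraction, and a peak near 12 hours fits a circulating macromolecular carrier better than free dye, which generally peaks and clears sooner.

Finally, the label reports on the carrier, while the enzyme hangs from a cleavable linker. Similar curves would be uninformative if most of the enzyme had fallen off beforehand. Cold, dark coupling gives the sensitiser little opportunity to generate reactive oxygen, and thioketals are generally stable in buffer and blood. With no ultrasound and only brief imaging exposures, wholesale early cleavage is improbable.

The reasonable conclusion is that the enzyme-bearing formulation still reaches 4T1 tumours, with no gross change in the timing of its signal, and that about 12 hours is a sensible starting point for ultrasound treatment. The images would not establish equal absolute uptake, intact particles at that time or active enzyme in the tumour. Those further claims would need tissue manganese measurements and an adenosine deaminase activity assay.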